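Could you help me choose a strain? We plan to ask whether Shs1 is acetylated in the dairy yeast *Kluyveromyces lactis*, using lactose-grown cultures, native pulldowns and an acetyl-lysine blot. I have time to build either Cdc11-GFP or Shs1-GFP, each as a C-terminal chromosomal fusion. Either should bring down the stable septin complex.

Your options differ in whether the molecule being examined also carries the handle. An appendage can change some of a protein's dealings while sparing others. A kinase purified with a GST tag, for instance, can act normally on its usual substrate yet gain an extra one, for reasons still unresolved.

For you, the vulnerable encounter is between Shs1 and whatever modifies it. In *Saccharomyces cerevisiae*, C-terminal GFP sharply reduces detectable Shs1 acetylation. I can only suspect this in your species, but it could turn a yes into a no.

Build Cdc11-GFP, so that Shs1 has no tag of its own to suppress the modification. Start with washes of 300 mM sodium acetate and 0.5% NP-40. Check that a 7.5% gel separates Shs1 from Cdc3, identify its band by mass spectrometry, and read the acetylation of that native band.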